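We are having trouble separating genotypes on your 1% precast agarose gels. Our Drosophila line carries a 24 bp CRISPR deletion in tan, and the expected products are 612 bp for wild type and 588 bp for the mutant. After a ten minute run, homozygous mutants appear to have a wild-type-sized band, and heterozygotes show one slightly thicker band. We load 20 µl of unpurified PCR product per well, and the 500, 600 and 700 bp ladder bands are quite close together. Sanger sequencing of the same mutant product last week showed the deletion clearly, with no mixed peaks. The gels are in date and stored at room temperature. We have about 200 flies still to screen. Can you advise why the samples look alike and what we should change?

A ten minute run on 1% agarose cannot resolve this 4% size difference. Your sequencing confirms the deletion, and the thicker heterozygote band is probably both products together.

1. Switch to 3% high-resolution agarose and run at about 5 V/cm for 90 minutes or more, or as long as the precast format allows.
2. Load only 3 to 5 µl, since heavy bands merge.
3. Include all three known genotypes. Heterozygotes may show an extra, slower heteroduplex band.

For 200 flies, we would also redesign the primers to give about 150 and 126 bp, which should separate clearly on 3% agarose in about 45 minutes. Validate them on your controls first. To score existing products, 6% polyacrylamide also works, or a digest if the deletion removes a restriction site.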